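Cutoffs designed for familiar positives can make unfamiliar ones disappear.

In mammary cultures, scoring only wells with visible organoids overlooks progenitors whose clones stay small. Transferring the contents of every well into a second colony assay shows that some supposed blanks were productive.

In antibody testing, requiring 50% viral inhibition hides activity that levels off below halfway. Reading the whole curves reveals it, and a lower threshold, checked against control antibodies, allows it to be counted.

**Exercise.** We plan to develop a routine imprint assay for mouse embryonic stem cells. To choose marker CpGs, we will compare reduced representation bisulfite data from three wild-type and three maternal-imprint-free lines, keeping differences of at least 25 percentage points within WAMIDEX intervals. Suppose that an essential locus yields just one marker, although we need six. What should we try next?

**Solution.** The shortage appears downstream of a cutoff, so real candidates may be among the discards. The interval edge acts like the visibility limit or the 50% requirement, and nearby CpGs are the unexamined wells and curves. We might abandon a good locus or resequence needlessly.

A catalogue can split or truncate an imprinting control region, leaving almost all its signal outside. Plot every covered CpG across gaps and 1–2 kb flanks. Unlike the antibody threshold, boundaries shouldn't be relaxed uniformly, since padding can admit nonimprinted DNA. Merge or extend only while sites remain about half methylated in wild type and severely depleted across imprint-free lines. Choose markers from that stretch, and confirm them in independent lines.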